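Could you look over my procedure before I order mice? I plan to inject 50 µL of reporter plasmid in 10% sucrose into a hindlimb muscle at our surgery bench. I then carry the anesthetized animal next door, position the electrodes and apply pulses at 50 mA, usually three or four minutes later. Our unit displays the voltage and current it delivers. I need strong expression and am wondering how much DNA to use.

The trip next door is what stands out, because it uses up the brief period when sucrose raises the field. Even with that much fluid, conductance climbs about two fifths of the way back in one minute and reaches or possibly passes baseline by five. At a set current, the field falls as conductance rises. Expect a single minute to cost around half your expression, so fix this before adjusting the DNA dose.

Bring the stimulator to the surgery bench and, ideally, attach the electrodes to the needle. Take an uninjected reading with your working settings and calculate G = I/V. Arm the unit with roughly twice that voltage available. Then inject and trigger as soon as the electrodes are centered in the fluid, keeping the same recorded interval for every mouse.

Divide baseline conductance by conductance during the pulse to estimate the field gain. Unless the ratio exceeds one, check your speed, positioning and any backflow. The time course is only thinly documented, so compare conductance and expression at zero, one and five minutes, using a different muscle for each.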